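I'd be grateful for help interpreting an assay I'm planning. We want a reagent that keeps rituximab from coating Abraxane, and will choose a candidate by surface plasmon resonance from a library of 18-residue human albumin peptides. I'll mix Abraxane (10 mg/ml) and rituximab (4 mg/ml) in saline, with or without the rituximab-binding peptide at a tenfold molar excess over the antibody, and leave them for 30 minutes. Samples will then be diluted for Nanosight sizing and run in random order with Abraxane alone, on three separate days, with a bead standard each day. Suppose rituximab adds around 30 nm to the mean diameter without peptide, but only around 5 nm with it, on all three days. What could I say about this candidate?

The obvious reading is that the peptide prevents most of the coating, since it removes about 25 nm of a 30 nm increase on three separate days, with run order and instrument drift controlled.

Could a tenfold excess of any peptide do that? It would have to alter the solution or particles substantially. Rituximab at 4 mg/ml is about 27 µM, so you are adding about 270 µM peptide, or roughly 0.6 mg/ml. That is small beside the albumin Abraxane already supplies, and negligible against the ionic strength of saline. General particle shrinkage would also have to land just above the Abraxane baseline by coincidence. Competition is much more plausible for an albumin fragment selected because it binds rituximab. A scrambled peptide would matter if you later claimed sequence specificity, but your aim is a working blocker.

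The straightforward reading holds. You could say that the candidate reproducibly suppresses the rituximab-induced size increase by about 80%, consistent with largely blocking coating under these conditions, and is worth taking forward.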